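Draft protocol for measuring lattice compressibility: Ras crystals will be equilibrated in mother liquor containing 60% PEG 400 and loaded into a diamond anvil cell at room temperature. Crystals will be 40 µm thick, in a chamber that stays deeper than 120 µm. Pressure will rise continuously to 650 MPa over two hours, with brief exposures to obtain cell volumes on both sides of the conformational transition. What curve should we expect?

Crushing between the anvils is the obvious fear, but the chamber remains three times as deep as the crystal is thick. The weak point is that the measurement needs an ordered array throughout a sweep that reorganizes its building blocks. When the driving force rises faster than the units can change in unison, unlike conformers probably accumulate side by side, and order is lost.

Expect a roughly linear fall in volume at first, worsening patterns by about 270 MPa, and nothing to index much beyond 300 MPa. You would lose the entire upper branch of the curve, and might report the transition as lattice collapse.

These crystals can supply that branch if they first rest overnight well below the transition. Simply stretching the ramp is not known to work. With the rest included, look for a break in the curve, which in Ras can be a slight expansion. Please revise as follows.

1. Record cell volumes from ambient pressure to about 200 MPa.
2. Stop there for 12–16 hours. Keep the crystal even if its reflections become weaker.
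3. Measure the pressure and cell again before moving on.
4. Continue towards 650 MPa, provisionally in 50 MPa steps every 5–10 minutes, accepting each volume only when pressure and cell dimensions have settled.
5. If diffraction disappears, start with a new crystal and lengthen the hold or change its pressure.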